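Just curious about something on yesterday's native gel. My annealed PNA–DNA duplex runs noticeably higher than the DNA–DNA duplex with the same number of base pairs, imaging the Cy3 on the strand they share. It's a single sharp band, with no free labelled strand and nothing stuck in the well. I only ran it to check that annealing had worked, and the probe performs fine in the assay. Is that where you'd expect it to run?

Yes, that is where I'd expect it. PNA has an uncharged backbone, so your duplex carries roughly half the negative charge of the DNA–DNA version while being a similar size, and it migrates more slowly. Any lysines on the PNA, which are often added for solubility, slow it further.

A single sharp band, no free labelled strand and a clean well are just what good annealing looks like, and the working assay backs that up. There are only two things to remember when reading such gels:

1. A DNA ladder won't give a meaningful size for the hybrid, so keep yesterday's image as your reference for future batches.
2. The Cy3 image shows only species containing the labelled DNA, so it says nothing about excess free PNA. That would matter only if a later batch seemed to lose sensitivity at low target concentrations.

There is nothing to fix, so carry on using the probe.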